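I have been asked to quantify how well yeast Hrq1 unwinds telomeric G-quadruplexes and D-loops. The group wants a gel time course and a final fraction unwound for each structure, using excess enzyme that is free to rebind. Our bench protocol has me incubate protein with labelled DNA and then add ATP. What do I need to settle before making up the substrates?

Each point will come from a quenched aliquot, as product signal divided by total signal in the lane. The plateau therefore reports what the enzyme achieved under one way of assembling the reaction. On short forks, Hrq1 unwinds roughly twice as much when it sits with ATP and receives DNA last, even as pure monomer. Following our protocol alone, I might call a structure resistant when the yield really depends on my pipetting order.

I don't know that quadruplexes or D-loops behave like forks, so each needs its own comparison. In one tube I'll hold Hrq1 with ATP and MgCl2 at 37 °C for 5 min, then add DNA. In its twin I'll swap ATP and DNA. Both get the same batch, salts and warming, and I'll borrow the fork recipe's final concentrations: 100 nM Hrq1, 2 mM ATP, 10 mM MgCl2 and 2 nM substrate.

Where ATP first wins, I'll use it and record the order beside the yield. Elsewhere I'll keep our protocol and follow up low plateaus by checking reannealing, dead enzyme and ATP depletion.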